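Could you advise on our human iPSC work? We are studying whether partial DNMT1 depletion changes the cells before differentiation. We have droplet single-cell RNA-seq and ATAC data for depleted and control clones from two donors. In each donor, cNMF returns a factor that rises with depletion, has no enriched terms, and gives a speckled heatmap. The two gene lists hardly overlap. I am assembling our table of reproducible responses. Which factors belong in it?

The standard filter keeps factors with enrichment and matching genes across donors, but it would miss a response in which each cell switches on different genes. That response can recur with a new gene list.

Test each donor separately. Using the factor's top 20 genes and top 5% of cells with nonzero usage, calculate median cell-cell Pearson correlation over 200 draws of up to 100 cells. For clones with at least 20 cells, calculate the Spearman correlation between median usage and dispersion, the median distance to the clone centroid in 30 principal components.

The decisive comparison is with shuffled data. Permute each gene independently, refit at the same rank 30 times, and recompute both statistics, keeping the observed dispersions. Look for unusually low similarity and unusually high dispersion correlation. Confirm these after depth matching and within depleted clones, then check whether usage tracks ATAC peak entropy.

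If both donors pass, list a replicated axis of transcriptional variability. Otherwise, call it technical if it follows quality, or leave it unresolved. Existing evidence comes from pancreatic cancer lines, so assume nothing for iPSCs.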